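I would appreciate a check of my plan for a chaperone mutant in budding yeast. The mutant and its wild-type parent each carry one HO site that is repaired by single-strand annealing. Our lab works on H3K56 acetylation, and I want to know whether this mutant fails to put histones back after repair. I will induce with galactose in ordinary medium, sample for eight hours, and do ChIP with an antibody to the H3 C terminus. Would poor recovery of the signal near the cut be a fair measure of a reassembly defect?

Yes, provided the mutant cuts and repairs the DNA. There is a trap at this kind of break, but it affects people who use H3K56ac as their sign of deposition. Sirtuins keep that mark from building up, so detecting its rise requires cultures with and without nicotinamide. Your antibody recognizes H3 whether or not lysine 56 is acetylated. A returning histone counts either way, and you need no inhibitor.

1. Grow both strains to a similar density under the same conditions, and take a sample before adding galactose.

2. Induce HO and sample across your eight hours, often enough to see both the loss of H3 and its return.

3. At each time, save genomic DNA and measure cutting and formation of the annealed product. Poor cutting would blunt the loss of H3, and failed repair could prevent its return without any defect in assembly.

4. Crosslink, shear the chromatin, reserve an input and immunoprecipitate total H3. Include your normal background control.

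5. Run qPCR about 0.6 kb from the cut and at an uncut locus such as SMC2. Calculate H3 IP/input for each, divide the break value by the uncut value, and express the result relative to that strain's pre-cut sample.

6. Plot H3 and repair on the same time axis, and repeat with independent cultures.

In the wild type, expect H3 to fall and then recover as repair is completed. If the mutant loses H3 and repairs comparably, but its H3 stays low or returns late, it has a reassembly defect. If its repair is delayed too, compare H3 recovery at matching extents of repair before assigning the delay to assembly.

Run the experiment in ordinary medium as you proposed, and score the mutant by its total H3 recovery.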